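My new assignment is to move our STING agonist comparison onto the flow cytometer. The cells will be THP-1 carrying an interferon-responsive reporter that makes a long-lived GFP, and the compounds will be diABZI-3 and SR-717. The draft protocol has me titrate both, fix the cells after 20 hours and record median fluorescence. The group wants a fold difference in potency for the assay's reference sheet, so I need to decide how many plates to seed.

Ordinarily I would divide the two 20-hour EC50s, but that hides any dependence on harvest time. With accumulating interferon reporter signal in THP-1 cells, diABZI-3's lead grows around 70-fold between 8 and 24 hours, its slower start being a likely factor. Long-lived GFP accumulates too, so I should expect drift and measure its size.

I need complete early and late curves, then a test of whether log[EC50(SR-717) / EC50(diABZI-3)] changes. If it does, each ratio gets its hour and I compare onset at equally effective doses. I will seed for 8-hour and 24-hour harvests in three independent runs.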